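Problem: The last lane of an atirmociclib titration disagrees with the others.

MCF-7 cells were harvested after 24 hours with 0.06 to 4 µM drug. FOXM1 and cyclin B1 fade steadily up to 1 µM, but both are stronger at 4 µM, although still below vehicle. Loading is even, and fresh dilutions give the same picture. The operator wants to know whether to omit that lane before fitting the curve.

Cause: Each band pools protein from cells at every stage of the cycle. CDK4 inhibition collects cells in G1, draining the lysate of FOXM1 and cyclin B1. Atirmociclib's margin over CDK2 and CDK1 is a few hundredfold, which micromolar dosing can use up. Cells may then stall in G2/M with both proteins abundant. This is the probable cause, although the responsible kinase is unidentified.

Action: Keep the lane and drop the requirement that the curve only descend. Compare your doses with the whole CDK inhibition profile, then map each protein's minimum using replicate twofold dilutions. Collect DNA histograms, phospho-RB blots and cell counts alongside.

Interpretation: Low phospho-RB with G1 accumulation supports CDK4 inhibition. An enlarged G2/M fraction in a culture that is still not growing points to further targets. If growth resumes, investigate escape or drug loss.

Confirmation: Treat RB-deficient MDA-MB-468 cells, and run a more selective inhibitor in MCF-7. Doses that substantially affect cells lacking RB cannot be credited to CDK4 alone, so do mechanistic work below them.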